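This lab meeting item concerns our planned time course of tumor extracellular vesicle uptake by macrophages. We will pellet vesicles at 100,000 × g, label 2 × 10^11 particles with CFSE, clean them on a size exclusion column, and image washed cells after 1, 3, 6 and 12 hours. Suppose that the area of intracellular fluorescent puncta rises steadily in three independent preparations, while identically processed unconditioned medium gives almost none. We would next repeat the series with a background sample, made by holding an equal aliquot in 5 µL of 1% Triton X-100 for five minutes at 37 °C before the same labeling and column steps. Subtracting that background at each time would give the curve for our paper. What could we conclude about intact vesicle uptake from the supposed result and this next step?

The supposed result would tell me that macrophages accumulate labeled material from conditioned medium. The medium control argues against free dye and medium components, but not against secreted protein aggregates, which can pellet, react with CFSE and elute with vesicles.

Triton ought to separate these possibilities, provided it destroys the vesicles and spares everything else. One percent sounds ample, but membranes take up detergent, so I need the amount relative to lipid.

Five microliters at 10 µg/µL contains 50 µg, and dividing by about 625 g/mol gives 80 nmol. Assuming 100 nm vesicles, each has two leaflets of 4π × 50², or about 31,400 nm² apiece. At 0.65 nm² per lipid, that is 62,800/0.65, or roughly 10^5 lipids. Multiplying by 2 × 10^11 gives 2 × 10^16 molecules, and dividing by 6 × 10^23 per mole gives 33 nmol. The ratio is thus 80/33, or about 2.4 detergent molecules per lipid.

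That is around what fluid membranes need for complete solubilization, with little margin for membranes rich in cholesterol and sphingomyelin. Warming helps, but five minutes may not suffice, and larger vesicles would lower the ratio further. Survivors or remnants could enter the background, so subtraction could remove real uptake.

Would more detergent settle it? It would improve lysis, but could also disperse aggregates, making them count as vesicles, and increase carryover that harms macrophages. The column should reduce carryover, but cannot restore altered contaminants. Nor is punctate area additive, since endosomes merge while dye is degraded and lost. Even a perfect background would not show that vesicles were intact on entry.

I would conclude only that cell-derived labeled material accumulates, and publish the curves separately without subtraction. Before the repeat, I would titrate detergent per particle and verify lysis by electron microscopy, after which a reduced signal would support a detergent-sensitive carrier, consistent with vesicles. I expect vesicles do contribute. Incomplete lysis is only a plausible risk, but I am confident that the difference curve would not measure intact vesicle uptake.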